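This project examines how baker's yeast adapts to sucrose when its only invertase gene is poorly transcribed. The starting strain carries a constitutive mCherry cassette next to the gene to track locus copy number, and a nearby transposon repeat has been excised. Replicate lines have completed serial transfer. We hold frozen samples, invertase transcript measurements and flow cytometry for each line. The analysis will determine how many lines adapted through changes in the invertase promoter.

The conventional rule would count every line with more transcript and baseline mCherry as a promoter mutant, but this also captures amplifications that omit mCherry. Sucrose gives cells no reason to retain the cassette within a duplicated segment, however near it sits, and duplications can form without the excised repeat. We will therefore treat elevated mCherry as support for amplification and baseline mCherry as inconclusive.

**Isolates.** Each candidate line will be streaked to recover a high-expressing clone and, where present, a parent-like clone. Time off selection will be minimized to limit the loss of copies.

**Primary measurement.** No clone will be called single copy without qPCR inside the invertase gene, referenced to a single-copy locus on another chromosome. After verifying efficiencies close to 100%, we will calculate ΔCt = Ct(invertase) − Ct(reference), then ΔΔCt = ΔCt(clone) − ΔCt(parent). Dosage relative to the parent is 2^(−ΔΔCt). Replicate parental preparations will set the limits for unchanged dosage.

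**Supporting measurements.** The same clones will undergo promoter sequencing. Expression and fluorescence will be compared after brief growth in a common nonselective medium that permits invertase expression. Background-corrected fold expression will then be divided by dosage.

**Assignment.** Increased dosage with a per-copy value near one will be scored as amplification alone, and a distinctly greater value as a possible additional mutation. Unchanged dosage with an altered promoter will be scored as a provisional promoter mutant. Clones showing neither change will await a search of more distant upstream sequence and trans-acting loci.

**Validation.** Promoter alleles will be introduced into the parent, and amplified segments will be delimited by sequencing their junctions.

**Limits.** The evidence for this misclassification comes from short-term evolution at one bacterial locus. We will assume no frequency for yeast and will report how often the marker and qPCR disagree in our lines.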